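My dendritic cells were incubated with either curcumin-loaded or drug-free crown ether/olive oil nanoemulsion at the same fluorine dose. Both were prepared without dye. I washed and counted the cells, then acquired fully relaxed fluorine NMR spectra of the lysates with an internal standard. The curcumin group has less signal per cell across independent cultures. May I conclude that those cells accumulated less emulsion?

Yes, that reading is sound. Loaded and drug-free emulsions need a brightness comparison when uptake is inferred from a dye sharing droplets with the drug, because curcumin can dim even a spectrally distant reporter such as DiD. Your emulsions contain no dye, and your spectra count fluorine directly.

Calculate fluorine atoms per cell as (crown ether integral/standard integral) × fluorine atoms in the standard, divided by cell number. Compare the groups using independent cultures as replicates, and report the difference in cell-associated emulsion with its confidence interval.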